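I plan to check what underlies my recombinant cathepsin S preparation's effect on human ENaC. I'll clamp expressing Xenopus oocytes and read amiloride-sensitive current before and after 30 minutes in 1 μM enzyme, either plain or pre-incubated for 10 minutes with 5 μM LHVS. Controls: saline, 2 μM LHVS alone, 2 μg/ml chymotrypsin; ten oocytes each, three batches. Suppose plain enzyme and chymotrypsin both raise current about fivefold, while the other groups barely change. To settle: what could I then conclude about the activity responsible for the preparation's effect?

Let's follow the activity from the tube to the current. We start with 1 μM enzyme, plus any contaminants, and add 5 μM LHVS. This vinyl sulfone reacts rapidly and irreversibly with cathepsin S's active-site cysteine, so a fivefold excess for ten minutes should be ample, and dilution won't restore activity.

Could it also silence a contaminating serine protease? That matters because traces of trypsin-like enzymes can activate ENaC. But LHVS would need to inhibit that contaminant almost completely, and its chemistry strongly favours cysteine thiolates over the serine in those enzymes. We would expect such a contaminant to survive and still raise the current. Other cysteine cathepsins can be inhibited at this concentration, although one is unlikely to dominate a recombinant cathepsin S preparation.

Next, leftover LHVS reaches the oocyte. Could it suppress the channel and hide activation? We may have about 4 μM free against 2 μM in the control, so the match is imperfect. Still, going from no effect to cancelling a fivefold rise over a twofold concentration range is implausible. Saline accounts for drift, chymotrypsin shows that the channels can be activated, and amiloride ties the current to ENaC.

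We can conclude that activation requires LHVS-sensitive cysteine protease activity, almost certainly the cathepsin S itself, rather than a serine protease contaminant, the buffer or a noncatalytic effect of the protein. Cleavage of ENaC is the likeliest mechanism, though showing direct cleavage and its site would take fragment analysis or channel mutants.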